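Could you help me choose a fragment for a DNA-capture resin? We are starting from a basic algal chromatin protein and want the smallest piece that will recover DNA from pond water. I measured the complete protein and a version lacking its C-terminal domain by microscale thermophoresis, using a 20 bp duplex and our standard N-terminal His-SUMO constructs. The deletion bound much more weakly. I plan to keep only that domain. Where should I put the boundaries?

Wait before discarding the rest, because it may contain a useful binding surface. SUMO could be masking that surface in both constructs, with the damage showing only when the C-terminal domain is no longer there to compensate.

First, cut both proteins with SUMO protease and purify away the tag, enzyme and uncut fusion. Measure all four preparations in one buffer against roughly 1 nM labelled DNA of 20, 40 and 60 bp with equal GC content. Your resin will meet long DNA, on which the ranking could change.

At each length, divide the deletion's KD by the complete protein's KD. Then divide the ratio for the fusions by the ratio for the cut proteins. A result further from one than replicate error allows means that SUMO distorted the comparison, and the cut proteins should guide you.

If the cut deletion binds well, predict DNA-contacting residues throughout the protein and include those regions among your candidates. If it fails at every length, cut at the domain's predicted edges, then check that fragment's own binding and oligomerization before coupling it.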